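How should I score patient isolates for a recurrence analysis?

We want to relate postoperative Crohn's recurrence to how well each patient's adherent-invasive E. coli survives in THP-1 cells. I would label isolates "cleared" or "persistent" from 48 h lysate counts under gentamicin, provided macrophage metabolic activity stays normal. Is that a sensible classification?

Plate the supernatant as well as the lysate, after washing and giving the wells two antibiotic-free hours during the steepest decline. Some such isolates leave THP-1 cells alive despite normal metabolic activity, and your scheme could label them cleared. Calculate the supernatant's fraction of the combined count.

For each isolate, also plate macrophage-free supernatant before and after two hours at 37 °C, since optical density misses early growth. If it multiplies, try a 20-minute window and confirm that release still shows.

Enter release alongside survival in your analysis, and keep high releasers out of the "cleared" group.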